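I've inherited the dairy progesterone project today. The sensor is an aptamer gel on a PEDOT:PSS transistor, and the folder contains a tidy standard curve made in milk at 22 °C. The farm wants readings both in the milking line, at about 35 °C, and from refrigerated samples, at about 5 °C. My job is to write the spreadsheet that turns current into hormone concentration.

What actually moves this current? Progesterone has no charge, so I'm relying on it to pull the DNA layer inward, lowering output, or stretch it, raising output. That movement depends on how the empty aptamer is folded, which depends on temperature. Warm or chilled milk could give the opposite sign, or nothing despite full binding. I could report a hormone-rich sample as empty, and subtracting a blank wouldn't save me.

So I need curves before a spreadsheet. I'll spike hormone-depleted milk at 5, 15, 22, 30, 35 and 37 °C on one device, starting from a settled baseline and giving each increasing dose about 15 minutes. I want triplicates and a nonbinding strand too.

Each temperature gets its own fit of signed change, S = Smax·c/(K + c), giving plateau Smax and apparent dissociation constant K. The spreadsheet will require sample temperature, then calculate concentration as c = K·S/(Smax − S) below saturation.

I only know of reversal with cortisol aptamers in buffer, so this one may behave well. If either farm temperature proves silent, we'll bring those samples to a responsive, calibrated one.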